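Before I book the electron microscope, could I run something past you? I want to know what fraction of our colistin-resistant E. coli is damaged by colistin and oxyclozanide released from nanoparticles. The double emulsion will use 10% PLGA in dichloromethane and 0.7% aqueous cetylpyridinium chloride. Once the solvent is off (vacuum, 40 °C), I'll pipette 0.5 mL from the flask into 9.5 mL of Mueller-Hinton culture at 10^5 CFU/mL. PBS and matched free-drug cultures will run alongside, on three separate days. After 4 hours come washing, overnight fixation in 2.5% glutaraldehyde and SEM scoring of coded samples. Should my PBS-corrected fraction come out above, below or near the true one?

SEM responds to envelope shape, so I would score blebs, holes and collapse whatever caused them. What else goes into that culture? Sampling straight from the flask brings the cetylpyridinium chloride along, since vacuum won't remove it. At 7 mg/mL diluted twentyfold, I get about 350 µg/mL of a membrane-disrupting antiseptic, when roughly tens of µg/mL inhibit or kill E. coli. Some will bind PLGA and broth components, but around 90 to 95% or more would have to be sequestered to make it harmless, which seems unlikely. Colistin resistance won't cover that gap.

If the particles released no drug at all, I would still expect widespread damage. Neither PBS nor free drug would reveal why, because neither contains the surfactant.

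Could losing lysed cells during washing pull the fraction down? Somewhat, but the remaining cells would also be surfactant-damaged. With only about a million cells, killed early, the likelier consequence is very sparse fields.

I expect your corrected fraction to come out above the true drug-caused fraction, possibly near its ceiling. Before booking, I would pellet and wash the particles, remeasure drug loading and add identically prepared drug-free particles as a control. If those still damage cells through bound surfactant, I would switch to polyvinyl alcohol.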